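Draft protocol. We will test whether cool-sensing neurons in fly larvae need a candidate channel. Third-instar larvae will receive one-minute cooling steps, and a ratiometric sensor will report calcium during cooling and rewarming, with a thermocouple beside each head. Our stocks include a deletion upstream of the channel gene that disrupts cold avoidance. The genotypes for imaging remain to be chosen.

Comments. Uncertain stimulus temperature would be the usual objection, but your thermocouple covers it.

The handy stock damages a control element and spares the product, and such changes can leave enough function to make a gene seem dispensable. Likewise, the protein GDF15, with its cutting site mutated, still yields a mature-sized fragment in one cell line, possibly through another site.

Your upstream deletion could similarly understate the channel's role, though that needs testing. In worm AFD neurons, the promoter allele tax-2(p694) enhances a late CO2 rise that the null lacks, for unknown reasons, and neither abolishes every phase.

1. Cross the same sensor into a coding null and the upstream deletion.
2. Check resting brightness, since the worm null dims gcy-8-driven sensors. Lengthen exposures if necessary, with matched wild types.
3. Score cooling and rewarming separately, judging requirement from the null.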